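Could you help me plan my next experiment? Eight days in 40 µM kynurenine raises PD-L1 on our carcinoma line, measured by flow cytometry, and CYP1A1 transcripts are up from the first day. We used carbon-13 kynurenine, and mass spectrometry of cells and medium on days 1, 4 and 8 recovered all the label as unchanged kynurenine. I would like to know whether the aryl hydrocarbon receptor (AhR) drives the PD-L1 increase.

Go straight to testing AhR. A response that takes days can belong to something the cells make from the added compound, as when macrophages turn kynurenine into quinolinate. That would call for blocking the enzyme and adding back the product before any receptor work. Your label remained in kynurenine throughout, inside and outside the cells, so there is no conversion to block.

1. Treat with vehicle or kynurenine, each with and without an AhR antagonist such as CH223191. Match the solvent across wells.
2. Repeat the comparison in AhR knockout cells and matched controls, since a drug alone can mislead.
3. Include an established AhR agonist, alone and with kynurenine. At a saturating dose, it should mimic the response and leave kynurenine little to add.
4. Measure CYP1A1 on day 1 to verify the blockade, then PD-L1 and viability on day 8, in independent cultures.

If both the antagonist and the knockout remove the increase in healthy cells, report it as AhR-dependent. Whether AhR acts directly on the PD-L1 gene is a separate question.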